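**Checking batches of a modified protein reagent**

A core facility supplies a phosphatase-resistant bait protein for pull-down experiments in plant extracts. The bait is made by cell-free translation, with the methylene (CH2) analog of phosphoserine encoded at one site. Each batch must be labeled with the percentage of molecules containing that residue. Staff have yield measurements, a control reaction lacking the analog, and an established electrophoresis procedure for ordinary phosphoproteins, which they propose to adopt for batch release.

Use a brief Phos-tag run and quantify the slowest, analog-dependent band. Procedures timed to resolve phosphoserine from serine can disperse this band and cause good batches to be undervalued. Although the phosphonate's pKa suggests modest retardation, the analog form may lie far above both natural forms before they have separated from each other.

1. Prepare serine, phosphoserine and analog reference baits in E. coli, and load them alongside the batch and its control reaction.
2. Take 8% acrylamide, 25 mA and 100–120 minutes as initial conditions. Adopt the shortest time that gives a sharp, isolated analog reference, allowing the other references to co-migrate.
3. Transfer the resolving gel untrimmed. Identify the upper band by its alignment with the analog reference and its absence from the control.
4. Record percentage incorporation as 100 × upper / (upper + lower).
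5. Verify that conventional SDS-PAGE gives a single band, and establish the residue's identity by tandem mass spectrometry.

Yield is no substitute for this assay, because full-length bait can form without the analog. Support for the migration pattern is limited, so recheck the references whenever the bait or gel chemistry changes.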